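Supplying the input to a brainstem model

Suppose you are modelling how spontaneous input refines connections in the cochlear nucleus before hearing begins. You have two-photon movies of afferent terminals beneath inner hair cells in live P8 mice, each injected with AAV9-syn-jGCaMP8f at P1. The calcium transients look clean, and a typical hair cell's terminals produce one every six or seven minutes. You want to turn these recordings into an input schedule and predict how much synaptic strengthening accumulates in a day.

Measure the input rate again in transgenic mice before running the model. Use Snap25-GCaMP6s, or NeuroD1-Cre with Cre-dependent GCaMP6f. Although jGCaMP8f is newer, neonatal viral delivery can leave you detecting roughly a tenth as many transients in these terminals. The probable reason is weak expression. A tiny structure containing little indicator emits so few photons that only large events clear the noise. Those events look convincing, but a model driven by them alone receives far too little input.

To obtain the rate, open the apical bone while preserving the membranes that seal the cochlear duct. Tearing them enlarges and prolongs the supporting-cell calcium waves that synchronise hair cells. Image each field for five minutes or more, covering the busier pillar side as well as the modiolar side. Replace frames blurred by breathing, correct lateral drift, and interpolate traces over the gaps.

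Apply a top-hat filter and Voronoi-Otsu labelling to the mean image. Give each terminal to its nearest hair cell, using trace correlation in doubtful cases. Compute ΔF/F0 = (F − F0)/F0, with F0 the baseline fluorescence, and keep peaks above twice the trace's standard deviation that last over 200 ms at half maximum. A terminal's rate is its count divided by recording time. For a hair cell's rate, first pool its terminals and merge peaks within one second.

Expect around four visible terminals per hair cell in one plane and one or two pooled events per minute, with wide scatter. If rates are several times lower, plot them against baseline brightness and noise to look for missed events. Give active fractions among visible terminals, along with recording duration.

Enter the result as a rate of calcium events, since transients are not single spikes and transgenics may also miss some. Evidence for the viral shortfall is limited, and expression has not been isolated as its cause. Another vector may serve if it matches a transgenic reference on your microscope.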